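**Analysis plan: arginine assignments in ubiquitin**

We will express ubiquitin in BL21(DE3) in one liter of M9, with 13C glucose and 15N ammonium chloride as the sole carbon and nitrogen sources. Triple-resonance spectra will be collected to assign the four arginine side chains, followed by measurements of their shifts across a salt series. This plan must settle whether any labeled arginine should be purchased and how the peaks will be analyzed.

**Labeling considerations.** Dose matters when added arginine is the source of label and the cells also make an unlabeled supply. For ubiquitin in this strain in M9, incorporation is then low up to about 40 mg/L and high at 80–120 mg/L. Such preparations should start in the upper range, in a smaller culture if necessary. Since findings vary among labs, they also need an incorporation check before scale-up.

**Application to this sample.** All our carbon and nitrogen will come from labeled glucose and ammonium. The arginine the cells synthesize will already carry both isotopes, so there is no unlabeled supply to compete with. An arginine dose series would serve no purpose.

**Measurements.** We will confirm overall enrichment by intact mass, as for any uniformly labeled protein. Side-chain resonances will be linked to the backbone assignments, and each shift change will be calculated relative to the lowest salt concentration. Intensities will need no arginine-specific labeling correction.

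**Decision.** We will buy no labeled arginine and grow the full liter using the usual uniform-labeling recipe.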